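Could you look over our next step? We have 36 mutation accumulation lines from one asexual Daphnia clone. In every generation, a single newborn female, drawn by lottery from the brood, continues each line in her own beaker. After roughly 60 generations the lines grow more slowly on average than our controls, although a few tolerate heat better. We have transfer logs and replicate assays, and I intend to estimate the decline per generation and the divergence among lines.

Your intended analysis is appropriate. Slow growth alongside better stress tolerance would make me ask about handling if these were bacteria on plates. There, repeatedly sampling the starved core of a colony can select for that very combination, and the remedy is to disperse the complete colony before replating. Your lines pass through one randomly drawn female in every generation, so that source of selection cannot operate. I would proceed as follows.

1. Continue the lottery and the transfers unchanged.
2. Take each line's actual generation count from the logs, allowing for any returns to backup animals.
3. Express growth relative to controls reared under the same conditions, and divide each line's change by its generation count.
4. Average those values, treating lines as the independent units for the confidence interval.
5. Use the replicate assays to separate variance among lines from variance within them.

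Report heat tolerance as another trait. Lines acquire different mutations, so a few may exceed the controls, and a repeat assay will show whether those differences hold.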